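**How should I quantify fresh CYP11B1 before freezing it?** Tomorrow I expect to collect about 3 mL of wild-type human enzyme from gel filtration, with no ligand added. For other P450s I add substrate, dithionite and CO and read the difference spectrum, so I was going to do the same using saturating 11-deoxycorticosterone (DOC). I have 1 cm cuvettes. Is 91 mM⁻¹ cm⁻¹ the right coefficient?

**Best answer:** The coefficient is fine, but change the sample. Dithionite leaves part of DOC-saturated CYP11B1 unreduced. Your number can therefore be hard to trust: the assay can read low, in all likelihood because that portion never binds CO.

Use the detergent Cymal-5 instead of DOC, which lets wild type form the complex completely. Bring the enzyme to roughly 1 µM at room temperature, add 5 mM Cymal-5, follow with dithionite and finish with CO. Take an absolute spectrum at each stage. You want a final peak near 448 nm, with no ferric band around 392 nm and no P420 band around 420 nm. Then subtract the dithionite scan and use (ΔA450 − ΔA490) / 0.091 for µM.

Your DOC is still useful. Put 400 µM into a second dilution with no reductant, check that it peaks near 392 nm, and divide A393 by 0.096 for another estimate. Correct both for dilution.

Keep Cymal-5 out of the stock, as it might disturb later activity assays. Write the A393 value on your tubes unless the CO sample converts cleanly and matches it.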